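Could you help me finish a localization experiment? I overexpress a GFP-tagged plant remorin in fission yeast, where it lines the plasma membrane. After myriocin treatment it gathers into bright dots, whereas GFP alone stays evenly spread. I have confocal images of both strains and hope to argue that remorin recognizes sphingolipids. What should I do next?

Remorin is the only membrane-bound construct in your comparison. In budding yeast, blocking sphingolipid synthesis makes even innocuous membrane-anchored GFP punctate, and sometimes toxic, while sparing soluble GFP. Check whether fission yeast does likewise.

Give GFP a C-terminal Ras lipidation tail, and confirm that it harmlessly reaches the plasma membrane at levels resembling remorin's. Treat all three strains together and count cells with dots. If anchored GFP responds similarly, your dots cannot demonstrate lipid recognition. Pursue only whatever remorin does over and above that control.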